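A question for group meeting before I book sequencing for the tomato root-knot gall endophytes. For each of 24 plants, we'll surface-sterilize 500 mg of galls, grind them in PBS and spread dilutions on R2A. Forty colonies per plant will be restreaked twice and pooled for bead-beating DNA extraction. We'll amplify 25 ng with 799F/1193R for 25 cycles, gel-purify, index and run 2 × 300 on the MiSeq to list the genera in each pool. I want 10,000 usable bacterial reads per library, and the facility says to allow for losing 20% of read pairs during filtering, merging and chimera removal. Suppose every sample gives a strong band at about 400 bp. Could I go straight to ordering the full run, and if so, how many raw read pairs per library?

Retaining 10,000 reads after a 20% loss requires 10,000 divided by 0.8, or 12,500 raw pairs, provided that essentially all surviving reads are bacterial. For gall samples, the obvious threat to that condition is host DNA, since plant organelle sequences can consume much of a 16S library and a strong band does not establish its own origin.

Here, however, the DNA comes from colonies restreaked twice. Tomato and nematode material does not multiply on R2A, and any carryover is diluted at plating and at each transfer. Assuming a typical 5 Mb genome, 25 ng represents about 4.6 million bacterial genomes, so host targets would need to number in the tens of thousands or more to take even 1% of the reads. That is implausible after restreaking. The same template abundance should swamp trace reagent contamination. No host allowance or pilot run is warranted.

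Depth is also sufficient. Each pool holds at most about 40 genera, and 10,000 reads average 250 per isolate. That average ignores differences in biomass, lysis, 16S copy number and primer matching, but an isolate underrepresented tenfold would still yield about 25 reads. It would take a deficit approaching a hundredfold to make detection doubtful, and a little extra sequencing would not reliably rescue such a case. Ordinary bias matters little when the aim is a list of genera.

Read length poses no difficulty either. Paired 300-base reads overlap by about 200 bases on a 400 bp product, leaving room to trim poor ends. The band is the expected bacterial size, and chimera losses are already in the facility's allowance. Across 24 libraries, the requirement totals 300,000 pairs, against a typical 20 million or more from a MiSeq v3 run, so neither PhiX nor uneven pooling would strain capacity, even on a shared run.

The full set can be ordered directly, with high confidence, at a minimum of 12,500 raw read pairs per library.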